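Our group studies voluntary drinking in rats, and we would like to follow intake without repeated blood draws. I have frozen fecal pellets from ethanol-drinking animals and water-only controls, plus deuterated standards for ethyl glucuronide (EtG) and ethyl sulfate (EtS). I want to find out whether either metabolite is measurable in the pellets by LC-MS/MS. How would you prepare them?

I would adapt a meconium cleanup on 100 mg aminopropyl silica, although rat feces will need their own optimization. The tempting eluent, ammonia in methanol, is likely to release fecal interferences with both analytes. Putting the ammonia in acetonitrile should release EtS while holding back the rest.

Homogenize 200 mg with your standards in 0.5 mL methanol, add 1 mL acetonitrile and centrifuge. Use fresh solutions in 1 mL portions from here on. Condition with methanol and then 1% aqueous formic acid, load, rinse with methanol and dry for three minutes.

Collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile. Only afterward, flush out impurities with 1% formic acid in methanol, which should leave EtG bound. Rinse with methanol, dry again, and collect EtG with 3% formic acid in methanol. Evaporate the two eluates apart to avoid signal suppression by ammonium formate, then reconstitute in 100 µL of 0.1% aqueous formic acid.

Begin with spiked control pellets and measure every fraction. Weaken the acid wash if it contains EtG, and build your calibrators in control feces.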